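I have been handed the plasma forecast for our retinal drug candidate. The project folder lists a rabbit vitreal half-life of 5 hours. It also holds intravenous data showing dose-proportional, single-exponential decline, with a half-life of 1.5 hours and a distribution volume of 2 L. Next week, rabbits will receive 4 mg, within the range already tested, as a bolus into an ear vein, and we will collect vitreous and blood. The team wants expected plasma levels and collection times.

Does the eye hold up this dose on its way to blood? That concern arises after intravitreal injection, when drug leaving the vitreous may pass through a second slow stage and peak in plasma many hours later. Support for that delay is mixed, and I would check it with early and late sampling if we dosed the eye. Our dose goes into an ear vein, however, so all of it starts in the circulation. The standard intravenous calculation applies.

I begin with the structure. The existing profile is a single exponential, so one compartment is enough. Whatever small amount enters the eyes is already reflected in that profile, and the 5-hour vitreal half-life does not enter my calculation.

Next I need the elimination constant, k = ln 2/1.5, which is 0.462 per hour. The starting concentration is dose divided by volume, so 4 mg in 2 L gives 2 mg/L. My forecast is therefore:

Concentration = 2·exp(−0.462·t) mg/L, with t in hours.

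The maximum comes immediately after mixing. I expect 1 mg/L at 1.5 hours, 0.5 at 3 hours, 0.125 at 6 hours and about 0.03 at 9 hours. Clearance is k times volume, about 0.92 L per hour, and total exposure is dose divided by clearance, about 4.3 mg·h/L.

I will request a predose sample, then blood at 5, 15 and 30 minutes and at 1, 2, 4, 6 and 9 hours, covering six plasma half-lives. It should come from the opposite ear to avoid contamination from the injection site. The assay needs to quantify comfortably below 0.03 mg/L.

When the results arrive, I will fit them with proportional weighting so the low values count, confirm a straight line on a semilog plot, and compare the slope and volume with those on file.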